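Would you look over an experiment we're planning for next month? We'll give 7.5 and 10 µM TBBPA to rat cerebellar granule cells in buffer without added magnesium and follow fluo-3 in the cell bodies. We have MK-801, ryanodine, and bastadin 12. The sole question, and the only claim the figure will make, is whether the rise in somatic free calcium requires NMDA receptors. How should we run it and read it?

Your imaging design is sufficient. Trouble arises with this preparation when an unchanged cell-body response is taken to mean that no calcium enters through NMDA receptors. At these doses TBBPA does drive such entry, and a claim about total influx would need ⁴⁵Ca uptake. Your claim concerns somatic free calcium, which is exactly what you are recording, so go ahead with the ordinary blocker comparison.

1. Load sister cultures with fluo-3 under identical conditions. Keep illumination and detector settings fixed, and choose the cell bodies before you see their responses.

2. Assign dishes to no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, or the two treatments combined. Allow five minutes of pretreatment, and match the solvent across dishes.

3. Record a stable baseline, add TBBPA or vehicle, and keep recording for at least five minutes with the blockers still present.

4. Include the usual positive control of 100 µM glutamate, with and without MK-801, in separate dishes. This shows that the antagonist is active in your cultures.

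5. Subtract background and convert each trace to a percentage of baseline, using 100 × F/F₀. Take values at both one and five minutes, as an effect of a blocker may be apparent only at the later time.

6. Average the cells within each dish, repeat with independent culture preparations, and compare treatments separately for the two TBBPA concentrations. Show the difference made by MK-801 with its confidence interval.

Expect MK-801 to leave the rise intact and the ryanodine and bastadin combination to abolish it. If you see that, and the glutamate control is blocked, write in the legend: "Under these conditions, the rise in somatic free calcium evoked by 7.5–10 µM TBBPA does not require NMDA receptors and depends on ryanodine-sensitive stores."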